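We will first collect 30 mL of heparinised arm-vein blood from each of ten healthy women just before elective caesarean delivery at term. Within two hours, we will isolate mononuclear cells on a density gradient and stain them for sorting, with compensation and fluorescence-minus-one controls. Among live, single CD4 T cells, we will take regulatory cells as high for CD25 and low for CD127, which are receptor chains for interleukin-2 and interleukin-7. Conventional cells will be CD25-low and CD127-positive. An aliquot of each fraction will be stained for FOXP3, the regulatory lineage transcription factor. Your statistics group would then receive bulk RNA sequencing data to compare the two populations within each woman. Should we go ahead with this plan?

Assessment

Recently activated conventional T cells can raise CD25 and lower CD127, so some could fall into our regulatory gate. For them to dominate a bulk profile, though, they would have to make up a sizeable share of that fraction. These women are healthy and sampled before elective surgery, so we have little reason to expect widespread activation, and this gate normally yields mostly FOXP3-positive cells from peripheral blood. Activated cells can express some FOXP3 too, but generally less, so the stained aliquots should reveal substantial mixing. Minor mixing would mainly shrink the differences a little.

Handling could also alter transcription. Two hours is a short delay, however, and both populations share the same tube, gradient and staining until the sorter separates them. Common effects will largely cancel within each woman. Heparin can inhibit reverse transcription and amplification, but the gradient, washes and sorting remove nearly all of it before the cells are lysed.

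Next we should consider whether the rarer population will provide enough RNA. Thirty millilitres should give roughly 30 million mononuclear cells or more. If about a third are CD4 T cells and around five percent of those are regulatory, we start with some 500,000 target cells. Even losing four fifths leaves 100,000, which is enough for a FOXP3 aliquot and a good low-input sequencing library.

Finally, differences between women could obscure differences between cell types, but pairing removes each donor's shared baseline. The two lineages differ severalfold in many genes, so ten pairs should detect the main contrasts after correction for multiple testing. The results will describe circulating cells at term, and the stated comparison needs no additional group of donors.

Yes, we should go ahead as planned. None of these concerns is likely to distort the comparison, and we can be fairly confident that the design will show how the two populations differ within these women.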